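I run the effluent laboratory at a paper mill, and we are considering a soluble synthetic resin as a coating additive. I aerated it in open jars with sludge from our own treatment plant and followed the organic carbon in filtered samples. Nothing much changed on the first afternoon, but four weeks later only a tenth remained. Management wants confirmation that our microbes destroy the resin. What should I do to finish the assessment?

Your jars show that carbon left the water. The quiet first afternoon excludes only fast sorption, and a resin can slowly split into pieces that cling to the flocs. Much of the missing carbon could still be there. The decisive step is to measure oxygen consumption alongside dissolved organic carbon (DOC) in one set of bottles.

1. Aerate fresh mill sludge overnight and wash it. Suspend it in mineral medium at 100–500 mg solids/L, allowing 2.5–4 mg solids per mg resin carbon. Start near the low end.
2. Fill replicate sealed bottles fitted with pressure sensors and sodium hydroxide CO₂ traps. Prepare resin bottles, sludge blanks, a degradable reference, and resin plus reference to reveal toxicity.
3. Provide headspace oxygen for the entire dose plus about 1–1.3 mg O₂ per mg solids, and confirm that allowance from the blanks.
4. Keep the bottles dark at a steady 22–25 °C for 28 days. Measure their initial and final DOC.
5. Convert pressure loss to grams of oxygen with 32ΔPV/(8.314T), using pascals, cubic metres of headspace and kelvin.
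6. Calculate biodegradation as 100 × (resin bottle uptake − blank uptake)/theoretical oxygen demand of the dose. Use measured chemical oxygen demand if the resin's formula is uncertain.
7. Accept the run if the reference reaches 60% within 14 days, blanks use at most 150 mg O₂/L, replicate relative standard deviation is at most 20%, and final pH is 6.0–8.5. Lower the loading if blanks run high.

Give management the oxygen result. Growth normally leaves it some 10–20 points below DOC removal. If it is far lower and under 60%, suspect sorption, test the likely monomers and analyse the sludge residue. Evidence for such overestimates is limited, so only your own paired readings can show the size of yours. The procedure has not been ring-tested, and a pass cannot prove that every resin component degrades.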